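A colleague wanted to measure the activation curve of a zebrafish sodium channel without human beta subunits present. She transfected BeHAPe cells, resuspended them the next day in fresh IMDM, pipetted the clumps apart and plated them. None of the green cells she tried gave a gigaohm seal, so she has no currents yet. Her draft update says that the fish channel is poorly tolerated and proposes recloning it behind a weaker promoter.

Blaming the construct overlooks the preparation. Fresh medium and shear make BeHAPe cells bleb, which can block sealing. Before recloning, she should collect medium from a culture kept a week past confluence and filter it at 0.22 µm. The day before recording, she should lift with Versene, wash and resuspend in that conditioned medium, and pass the cells through 10 µm mesh, barely pipetting. She should plate sparsely in the same medium and finish each dish within about 30 minutes in bath. Relief is partial and the evidence qualitative, so she should inspect membranes before patching.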